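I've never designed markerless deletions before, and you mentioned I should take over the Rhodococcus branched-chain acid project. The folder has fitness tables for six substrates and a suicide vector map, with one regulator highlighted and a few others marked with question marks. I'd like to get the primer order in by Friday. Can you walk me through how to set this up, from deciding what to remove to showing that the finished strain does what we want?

I'd make an in-frame deletion of the highlighted regulator and order primers for the best two question marks too, provided the tables support them. Look for several insertions agreeing across replicates, with effects specific to your substrates. Positive fitness suggests deletion will help, whereas negative fitness may mark an activator you should keep.

If the parent can't grow on your target acid, even a huge score may mean only feeble growth, possibly because a second repressor holds back other steps. Favor question marks with fitness above 1 and t above 4 on the target, strong scores on a related acid, and catabolic genes nearby. If one fits, plan its double with the highlighted gene now, since it might do nothing alone. The same plasmids will serve, so start the second deletion as soon as the first is confirmed.

Remove most of the coding sequence, leaving about five to ten codons at each end and sparing any overlapping gene, promoter or ribosome binding site. For each target, order four primers to amplify roughly 1 kb on either side, with annealing regions near 60 to 65°C and 20 to 25 base overlaps for Gibson assembly. Add a checking pair outside both arms. Before Friday, assemble everything in software against your strain's genome, and confirm the vector's resistance and counterselection markers. Rhodococcus is GC-rich, so use a high-fidelity polymerase with GC enhancer or 3 to 5% DMSO.

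Sequence the plasmid, then electroporate it, or conjugate from E. coli S17-1 if it has an oriT and electroporation yields little. Select integrants at 30°C, allowing three to five days. Assuming the vector uses sacB, confirm sucrose sensitivity, grow two integrants without antibiotic for a day or two, and plate on 10% sucrose. Patch about 50 colonies and PCR the antibiotic-sensitive ones, expecting a mixture of deletions and wild type. If all stay resistant, sacB has probably mutated, so try another integrant. If all are wild type, screen more from an integrant that crossed over in the other arm. Restreak and sequence two independent deletions.

Finally, compare the singles and any double with the parent in triplicate on all six substrates, starting around 5 to 10 mM at pH 7, with a no-carbon control. Measure acid consumption by HPLC or GC, because clumping makes OD unreliable. You're done when the mutants consume the target acids better and restoring the gene reverses that. Keep a single if it matches the double. Allow six to eight weeks, plus about three for the double.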